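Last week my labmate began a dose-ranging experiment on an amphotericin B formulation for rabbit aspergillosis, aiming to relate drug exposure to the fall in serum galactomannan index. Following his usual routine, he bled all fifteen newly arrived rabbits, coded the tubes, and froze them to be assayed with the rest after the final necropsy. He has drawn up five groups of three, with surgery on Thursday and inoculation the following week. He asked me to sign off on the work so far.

I would have him assay those tubes before Thursday. Some healthy rabbits have persistently high galactomannan and would masquerade as treatment failures. Discovering this afterward could ruin a group of three, and baseline subtraction is unreliable because high background hides change.

He should preset a cutoff, starting from 0.5, confirm positives with fresh blood, and replace those that persist. He should then retest within a day before inoculation and randomize only after reading the results. Little is known about how common this is, so these tubes should guide his order for reserves.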